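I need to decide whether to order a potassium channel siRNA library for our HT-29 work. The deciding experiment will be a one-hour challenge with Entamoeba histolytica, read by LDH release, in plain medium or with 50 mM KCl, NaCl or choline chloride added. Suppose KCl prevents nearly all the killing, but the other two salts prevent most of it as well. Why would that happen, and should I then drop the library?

Don't drop it on that result. Sodium and choline chloride can themselves block most amoebic killing at 50 mM. Nobody knows why. They may modulate host channels, or impair the amoebae through osmolarity or ionic strength. Near saturation, unequal treatments look alike, so NaCl can almost match KCl while being about threefold less potent.

Base the purchase on potency instead.

1. Titrate all three salts from a few millimolar to 50 mM. Include potassium sulfate at half the KCl molarity, plotted as potassium concentration.
2. Prepare salt-matched wells without amoebae and with detergent, to catch toxicity and assay interference.
3. Add the salts just before the amoebae, read LDH at 60 minutes, and set killing in plain medium to 100%.
4. Fit half-inhibitory concentrations with confidence intervals, checking that the curves follow the points.

Osmotically matched sorbitol is the first thing to try for a purely osmotic effect.

Salts reach both organisms, so even selective protection leaves the host's role for silencing to test. If both potassium salts have similar potency and the controls need clearly higher doses, order the library.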